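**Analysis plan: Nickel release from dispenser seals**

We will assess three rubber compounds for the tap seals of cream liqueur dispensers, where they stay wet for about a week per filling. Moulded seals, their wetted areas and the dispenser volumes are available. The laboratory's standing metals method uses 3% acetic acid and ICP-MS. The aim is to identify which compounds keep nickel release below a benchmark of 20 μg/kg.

Test every compound in 50% ethanol as well as 3% acetic acid, and decide on the higher nickel result. Some rubbers meet the benchmark in acid and exceed it in ethanol, so the standing method alone could approve a failing seal. In other formulations, acid is the harsher liquid.

For each liquid, we will submerge separate duplicate pieces in polypropylene tubes at 2 mL per cm², including cut edges, for ten days at 40 °C. Rubber-free blanks of both liquids will follow every step.

Recovered liquids will receive ruthenium as internal standard and be diluted tenfold with 3.5% nitric acid containing 200 μg/L gold. Before ICP-MS, the ethanol samples will be sonicated for 90 minutes at 70 °C and returned to volume with 3.5% nitric acid.

Raised blanks or conflicting duplicates will prompt a search for the source and a repeat. Otherwise, we will multiply the higher dilution-corrected concentration by the dispenser's seal area per volume and divide by the test's 0.5 cm²/mL, assuming equal release per unit area. Compounds below 20 μg/kg on that basis will pass for nickel.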